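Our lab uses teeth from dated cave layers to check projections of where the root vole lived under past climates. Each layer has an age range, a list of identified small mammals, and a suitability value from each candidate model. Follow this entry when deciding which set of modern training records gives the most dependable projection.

Cave faunas accumulate and get identified unevenly, leaving many short lists. Longer lists, even without the vole, may come disproportionately from predicted-suitable areas. Keeping only these can reduce specificity, the true skill statistic and AUC while increasing sensitivity and precision.

1. Freeze thresholds on modern data, so predictions stay constant.
2. Compare predicted-suitable shares for short and long lists, separating presences from absences, because this tendency remains uncertain.
3. Rescore at each minimum from one to about five species, provided both classes stay plentiful, to expose shifts.
4. Judge whether model rankings persist, because filtering need not improve discrimination.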